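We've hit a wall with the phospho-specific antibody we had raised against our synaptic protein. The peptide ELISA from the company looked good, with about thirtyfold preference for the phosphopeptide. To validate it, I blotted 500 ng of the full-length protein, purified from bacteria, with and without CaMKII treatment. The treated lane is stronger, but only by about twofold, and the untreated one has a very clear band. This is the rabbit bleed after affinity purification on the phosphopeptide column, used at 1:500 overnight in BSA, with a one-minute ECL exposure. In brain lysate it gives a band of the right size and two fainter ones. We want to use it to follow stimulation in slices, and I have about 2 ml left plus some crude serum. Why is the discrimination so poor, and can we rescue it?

Most likely the preparation still contains antibodies that bind the sequence regardless of phosphate, and your blot conditions exaggerate them. A phosphopeptide column captures both populations, so unless the company also depleted on the unmodified peptide, that step is missing. There is a good chance of rescuing it.

Start with the blot, because 500 ng is a huge load and a saturated treated band would compress the ratio. Run 5, 20 and 50 ng of each sample, try 1:2,000 and 1:5,000, and use unsaturated digital exposures. On a duplicate, preincubate the diluted antibody for an hour with 1 to 10 µg/ml unphosphorylated peptide. If the untreated band vanishes and the treated one stays, you can simply include that peptide routinely. Phosphopeptide competition should remove both.

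Another real possibility is that CaMKII modified only a small fraction of your site. Check by Phos-tag or, better, mass spectrometry, which identifies the residue. If it is low, repeat with fresh kinase, about 1 mM calcium, 1 to 2 µM calmodulin, 10 mM magnesium and 0.2 mM ATP for 30 to 60 minutes at 30 °C.

Less likely, E. coli's own kinases have already phosphorylated your site. If the untreated band survives competition with unphosphorylated peptide, send that same batch for mass spectrometry before blaming the antibody. Loss of the band with lambda phosphatase would also indicate phosphate, but persistence would not exclude it, as some sites resist.

For a permanent fix to the antibody, pass 0.5 ml over immobilised unphosphorylated peptide two or three times and keep the flow-through. Test that before committing the rest. The crude serum is your reserve, to be purified on phosphopeptide and then depleted the same way. The company may still have both peptides.

Before the slice experiments, show that the lysate band disappears with lambda phosphatase and, ideally, that an alanine mutant stays blank after CaMKII. The two fainter bands matter little if well separated. Snap-freeze slices, lyse in hot SDS with phosphatase inhibitors, and normalise to total protein detected with a separate antibody against your target. If depletion removes all the signal, try another rabbit's bleed, or use Phos-tag with the total antibody.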